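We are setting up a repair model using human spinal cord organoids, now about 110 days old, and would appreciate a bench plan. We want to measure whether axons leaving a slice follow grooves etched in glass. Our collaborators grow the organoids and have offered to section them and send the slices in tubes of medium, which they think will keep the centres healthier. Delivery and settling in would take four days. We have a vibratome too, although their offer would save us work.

Ask for intact organoids and section them yourselves when the glass is ready. Four days in medium could cost precut slices their adhesion, and you might wrongly blame the grooves. Some central death is the cheaper loss, since that material is usually shed while the living perimeter takes hold and grows.

1. The evening before, cover the glass with 0.1 mg/mL poly-D-lysine. Rinse and dry it in the morning.
2. Apply equal volumes of 50 µg/mL laminin and 100 µg/mL collagen IV for one hour at 37°C, then wash with saline.
3. That same day, set the organoids in 3% low-melt agarose and make 200–250 µm sections in ice-cold buffered saline.
4. Limit incubator recovery to 1–3 hours, then lay sections with healthy edges over the grooves, even if their middles are missing.
5. Replace the medium after two days. Around day five, stain to tell axons from astrocytic processes before scoring alignment.

This advice comes from sparse experience with brain organoids. Before accepting precut spinal tissue in future, plate some beside fresh sections of the same batch and see which stay down.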